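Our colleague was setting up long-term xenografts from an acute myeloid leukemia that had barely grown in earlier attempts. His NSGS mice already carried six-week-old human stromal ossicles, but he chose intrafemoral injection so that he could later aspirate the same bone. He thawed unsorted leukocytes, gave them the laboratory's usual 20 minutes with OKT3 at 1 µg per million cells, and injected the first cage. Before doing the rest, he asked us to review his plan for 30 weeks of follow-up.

The route should change for the remaining mice. An OKT3 pretreatment that works intravenously can leave T cells able to expand when cells go straight into bone, just as in an ossicle. With a slow leukemia, graft-versus-host disease may arrive first.

He should keep the same incubation, leave the cells unwashed, and give 0.4–1.0 million per mouse by tail vein. Circulating AML colonizes established ossicles about as well as locally injected AML, without irradiation. If femoral delivery is indispensable, he should first remove T cells physically or purify blasts. About 6 µg OKT3 per million cells has also worked in bone.

All mice, especially the first cage, need regular weighing and clinical checks. Monthly blood stains should distinguish human CD45-positive cells bearing CD3 from those bearing CD33, CD34 or CD14. Reaching 1% T cells warrants closer welfare checks. At harvest, he should examine each ossicle separately from marrow, since blood can miss weak grafts.

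This advice rests on few samples, and findings differ between laboratories, so he should confirm it against his own CD3 readings.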